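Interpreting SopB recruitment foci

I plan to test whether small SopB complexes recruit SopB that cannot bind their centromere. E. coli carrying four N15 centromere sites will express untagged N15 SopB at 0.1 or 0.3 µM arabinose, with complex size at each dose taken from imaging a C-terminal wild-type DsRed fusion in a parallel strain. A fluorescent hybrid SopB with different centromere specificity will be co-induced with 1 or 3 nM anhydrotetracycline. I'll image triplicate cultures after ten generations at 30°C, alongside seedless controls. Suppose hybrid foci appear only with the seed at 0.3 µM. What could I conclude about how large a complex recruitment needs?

I'm seeing recruitment in one strain and measuring size in another, so I need the same arabinose dose to build the same complex in both. Many fluorescent tags would make that a tolerable approximation, but wild-type DsRed is an obligate tetramer with a tendency to aggregate. SopB is a dimer that gathers around its centromere through spreading and weak contacts with other dimers. Joining the two lets the tag crosslink SopB, which could enlarge or merge foci, or obstruct normal spreading. The doses differ only threefold, so a severalfold distortion would be enough to spoil the comparison, and that is quite plausible when the tag associates more tightly than the contacts being studied.

I also wonder how much of the tag I would see. Wild-type DsRed takes roughly ten hours or more to mature, whereas these cells probably double every hour or two. Growth keeps diluting the older protein, so even after ten generations only a small fraction will be red. Brightness would undercount molecules, and I can't assume that this cancels the crosslinking.

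Could the hybrid simply be aggregating? Its lack of foci in the seedless controls argues well against that, and the recruiting seed carries no DsRed. The negative at 0.1 µM is less informative, since a small seed could recruit too few molecules to show above the diffuse background.

I would conclude that untagged N15 SopB recruits the hybrid detectably at 0.3 µM but not at 0.1 µM, and that the size required remains unknown, because the DsRed foci don't reliably represent the untagged complexes. To get a size, I'd recalibrate with a fast-maturing monomeric tag such as mVenus against a brightness standard, checking that it matches untagged SopB in abundance by immunoblot and in spreading by ChIP-qPCR at both doses.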